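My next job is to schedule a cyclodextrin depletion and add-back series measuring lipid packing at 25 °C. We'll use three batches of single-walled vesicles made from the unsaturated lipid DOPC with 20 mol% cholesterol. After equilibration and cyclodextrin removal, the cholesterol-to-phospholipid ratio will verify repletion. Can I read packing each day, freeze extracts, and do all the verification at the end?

I'd be letting composition vouch for a restored state, which is too generous if another step must follow. Wounded Hydra of the AEP strain, after all, activate head-promoting genes without building extra heads. In red cells, cholesterol can return while rim domains and filterability don't, so I'd need to count and locate domains in live cells each day.

But is there anything further to rebuild here? DOPC with this much cholesterol forms one fluid phase at 25 °C, and cholesterol moves rapidly within and between leaflets. There are no rim domains to lose, and restoring the ratio restores the mixture. I'll freeze the extracts and assay them together on the last afternoon.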